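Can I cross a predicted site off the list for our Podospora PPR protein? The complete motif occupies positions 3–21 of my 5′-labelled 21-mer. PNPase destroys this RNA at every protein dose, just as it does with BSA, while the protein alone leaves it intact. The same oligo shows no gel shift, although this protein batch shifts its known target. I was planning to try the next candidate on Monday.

Yes, move on. PNPase can give a false negative when a 3′ tail lets it load and run through a bound site, which is why a first test should leave only 0–1 nt downstream. That effect has limited support and varies between labs, so check it with paired tailed and untailed RNAs if a future probe has a tail. Your motif already reaches the final nucleotide, and the gel shift agrees with the digest. Record no detectable binding or protection under these conditions, and test the next candidate as planned.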